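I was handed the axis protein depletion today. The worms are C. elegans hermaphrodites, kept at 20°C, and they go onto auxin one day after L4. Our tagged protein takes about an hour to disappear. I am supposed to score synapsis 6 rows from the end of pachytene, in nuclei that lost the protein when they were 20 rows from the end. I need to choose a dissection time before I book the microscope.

My reflex is to call 14 rows 14 hours, but that rule averages over prophase, and my nuclei will be in its slow part. The early pace of about 1.2 rows per hour is over by row 20.

I have eight mid-pachytene rows at 0.79 per hour, or 10.1 hours, and six late rows at 0.57, or 10.5 hours. With the hour for degradation, I need about 22 hours. If I plate at noon, I dissect at ten the next morning. Allowing only 14 hours of travel would have me scoring nuclei depleted from around row 15.

The rates come from few animals, without auxin, so I should check ours. I'll mark three rows of H2B::Dendra2 nuclei with 405 nm light, starting at row 20 in some worms and row 12 in others. After ten hours on auxin, the movement of each band's center divided by ten gives my rate. I want at least five gonads per region, with independent repeats. If that strain isn't ready, I'll dissect at 19, 22 and 25 hours.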